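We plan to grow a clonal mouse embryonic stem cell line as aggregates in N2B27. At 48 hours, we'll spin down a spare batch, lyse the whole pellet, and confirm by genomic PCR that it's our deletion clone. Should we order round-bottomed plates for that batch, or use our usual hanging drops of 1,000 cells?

Choosing a vessel can also mean choosing how cells assemble, since behaviour in one pairing of medium and container needn't carry over to another. Drops like yours typically give several unequal aggregates, whereas N2B27 in round-bottomed wells, or drops in serum with LIF, give one. That misleads anyone whose result rests on aggregate number or size.

Your result, however, is a genotype read from the whole pellet. A clone carries the same deletion whether its cells gather into one ball or five, and everything goes into the same lysate. Your drops may well contain multiple aggregates, but that can't change which allele is present. Use the drops, collect them as usual, and run the PCR with your normal controls.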